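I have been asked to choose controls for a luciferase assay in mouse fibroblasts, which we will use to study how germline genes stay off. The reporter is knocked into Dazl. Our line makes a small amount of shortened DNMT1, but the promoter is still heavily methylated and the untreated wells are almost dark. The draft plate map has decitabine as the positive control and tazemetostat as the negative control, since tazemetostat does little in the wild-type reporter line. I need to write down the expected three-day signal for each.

That negative control worries me. It assumes that keeping methylation means keeping the whole silencing apparatus. DNMT1 also helps recruit EZH2, HDAC1/2 and LSD1, and a scarce fragment might copy methylation adequately while recruiting them badly. Dark wells would not reveal this weakness.

So I should allow for tazemetostat raising the signal around tenfold or more with methylation unchanged. An EED or class I HDAC inhibitor could do likewise. Decitabine should give a larger rise and also demethylate the promoter. Vehicle will be my negative control.

I am borrowing this expectation from one truncated allele in human colorectal cells, and the recruitment explanation is unproven, so our fibroblasts need their own calibration. I will titrate decitabine, tazemetostat and mocetinostat separately for 72 hours in mutant and wild-type cells, centering the last two on 1 µM and 300 nM. I will divide each reading by that line's vehicle reading and bisulfite-sequence Dazl from matching wells. Strong induction confined to the mutant, with methylation preserved, would tell me that its silencing was already fragile.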